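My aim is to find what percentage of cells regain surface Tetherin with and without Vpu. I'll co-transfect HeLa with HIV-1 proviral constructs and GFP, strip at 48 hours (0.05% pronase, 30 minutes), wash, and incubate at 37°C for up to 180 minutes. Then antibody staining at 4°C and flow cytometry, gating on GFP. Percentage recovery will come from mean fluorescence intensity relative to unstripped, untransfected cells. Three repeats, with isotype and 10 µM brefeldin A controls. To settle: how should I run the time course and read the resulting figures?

Score the percentage of Tetherin-positive cells within the GFP gate, because mean fluorescence cannot give the percentage of cells that recover. Sample at 0, 30, 60, 120 and 180 minutes, chill immediately, and stain together. Include unstripped cells for each construct, and set a fixed threshold above about 99% of freshly stripped cells, checking against the isotype that stripping was complete.

The reason is that a mean of 50% could represent half the cells recovering fully or every cell recovering halfway. Vpu expression varies among transfected cells, so either pattern is plausible. Inspect the histograms: a growing second peak indicates a recovering subset, while a shifting single peak indicates gradual recovery throughout, in which case percent positive depends strongly on the threshold.

Keep background-subtracted mean intensity as a separate measure of how much Tetherin returns. Vpu lowers the starting level, so compare each condition with its own unstripped control too. Expect fewer positive cells and weaker staining with Vpu. Brefeldin A should suppress recovery that depends on secretory delivery. Plot both measures for all three repeats.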